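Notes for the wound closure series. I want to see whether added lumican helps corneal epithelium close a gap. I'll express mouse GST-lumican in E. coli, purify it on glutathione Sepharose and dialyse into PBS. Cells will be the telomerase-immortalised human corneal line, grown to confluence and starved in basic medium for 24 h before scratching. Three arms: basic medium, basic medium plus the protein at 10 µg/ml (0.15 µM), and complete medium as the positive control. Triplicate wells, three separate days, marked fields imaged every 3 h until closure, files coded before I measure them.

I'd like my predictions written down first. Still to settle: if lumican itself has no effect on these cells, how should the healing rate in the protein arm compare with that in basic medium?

What I am measuring is the loss of bare area, which responds to cell migration, spreading and, later, division. It cannot tell me which ingredient moved the cells. If lumican is inert, the protein arm still contains GST, some PBS and whatever came through from E. coli.

Could GST itself change closure? It would need to engage a surface receptor or alter the medium appreciably. At 0.15 µM, this normally intracellular enzyme has no obvious way to do either, and dialysis removes the glutathione used for elution. I would not expect a visible effect from the tag. The PBS should matter equally little if it is only a few percent of the volume.

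Bacterial carryover deserves more thought, because neither the column nor dialysis reliably removes endotoxin, and innate immune signalling can influence epithelial repair. As a rough estimate, 10 µg/ml of such a preparation might bring nanograms to tens of nanograms of endotoxin per millilitre. However, corneal epithelial cells tend to respond weakly to it, especially in serum-free medium without added LPS-binding protein and soluble CD14. Flagellin or lipoproteins could stimulate them more readily, but would have to survive the washes in sufficient amounts to change migration. That is possible with a dirty batch, but it is not my leading expectation for a well-washed one. Nor should these amounts be toxic enough to slow closure.

The prediction I would write down is that, if lumican has no effect, the protein arm will close at about the same rate as basic medium, while complete medium closes faster. Both starved arms may still close slowly on their own. Before crediting any acceleration specifically to lumican, I would compare it with equimolar GST purified alongside it and check the endotoxin in both preparations.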